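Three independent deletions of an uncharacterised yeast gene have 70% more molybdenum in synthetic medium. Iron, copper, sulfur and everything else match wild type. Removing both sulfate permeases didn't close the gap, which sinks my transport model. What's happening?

My best guess is that your mutant is short of usable iron. Poor high-affinity iron uptake, or a poor supply of the copper it needs, can raise molybdenum while total iron and copper look normal. The mechanism is unknown, and mitochondrial defects can do the same, so treat this as a lead. S. cerevisiae has no known molybdenum enzymes, so increased cofactor demand is unlikely.

Spot your strains on 80 µM of the iron chelator BPS beside wild type and an ftr1 deletion, and check for iron-regulon induction by FIT2 or FET3 qPCR. See whether extra iron or copper restores normal molybdenum, and test glycerol growth with and without each. BPS sensitivity, induction and rescue point to iron or copper supply. A glycerol defect that neither rescues points to mitochondria.

The molybdate may just be bound to the surface, which low pH favours. Harvest at matched OD, measure the spent medium's pH and compare your usual wash with a cold, neutral buffered one. EDTA isn't a dependable way to strip an anion. If the gap disappears with washing, it was probably on the surface.

If all that is normal, return to transport by routes other than Sul1 and Sul2. Grow both strains without added molybdate, add back about 1 µM and sample over an hour, with an ice-cold control. Then transfer to molybdate-free medium and follow the loss, allowing for dilution by growth. Faster initial uptake calls for phosphate competition and deleting the sulfonate and sulfate transporter Soa1, while slower loss suggests reduced export or greater storage and calls for vacuole fractionation.

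If neither differs, localise the tagged protein and run RNA-seq to choose your next candidates.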